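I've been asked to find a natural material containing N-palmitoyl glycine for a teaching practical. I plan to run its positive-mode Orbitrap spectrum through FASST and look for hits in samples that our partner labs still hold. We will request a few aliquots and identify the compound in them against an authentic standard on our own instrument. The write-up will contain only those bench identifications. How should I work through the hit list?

Most people would open the list, pick promising samples that are easy to obtain, and request them. I think that's right here.

I would handle it differently if I were reporting how many repository spectra match. Most FASST hits for positive-mode Orbitrap acyl amide spectra fail a 0.7 cosine cutoff on raw data, so such a count needs rescoring first. But my list only tells me whom to ask for material. No score or count enters the write-up, and the standard decides each identification. A hit that would fail on raw data isn't necessarily the wrong compound anyway.

My effort belongs at the bench. I'll run the aliquots and the standard under identical conditions, compare their fragmentation, and require retention times within 0.1 minutes. If we measure collision cross sections, I'll require agreement within 2%. When a sample doesn't confirm, I'll try the next one. I'll use the hit list as it comes and send the requests.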